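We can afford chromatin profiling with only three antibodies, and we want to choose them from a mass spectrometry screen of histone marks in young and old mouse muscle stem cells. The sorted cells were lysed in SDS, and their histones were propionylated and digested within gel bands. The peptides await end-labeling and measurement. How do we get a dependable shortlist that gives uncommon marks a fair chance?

Most people would label with 1% phenyl isocyanate (PIC) for an hour, as in solution, and rank whatever appears. But a peptide of amount A, labeled fraction f, and instrument response r gives a labeled signal of A × f × r. For gel extracts, that recipe leaves f appreciably below one. Marks with small A can therefore drop below detection and never reach your shortlist.

Rescaling cannot restore an undetected peak, so f must rise at the bench. It depends on reagent concentration and time, and time alone cannot be presumed sufficient. Concentration in mM is approximately 92 × stock percentage × added volume ÷ total volume. Adding 3 µl to 10 µl gives about 21 mM from a 1% stock and 105 mM from a 5% stock.

Accordingly, extract without formic acid, buffer 10 µl of peptides at pH 8.5, and add 3 µl of fresh 5% (v/v) PIC in acetonitrile in a hood. Allow 90 minutes at 37 °C. These values are empirical and come from one laboratory, so first inspect residual unlabeled signal in spare gel-processed material, searching with PIC as variable.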